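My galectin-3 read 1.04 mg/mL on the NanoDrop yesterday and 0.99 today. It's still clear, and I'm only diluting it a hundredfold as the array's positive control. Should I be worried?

No, that's fine. A 5% difference is ordinary day-to-day variation for a NanoDrop, and a slightly different blank or droplet is enough to explain it. After a hundredfold dilution you are comparing 10.4 with 9.9 µg/mL, which will make no practical difference to a positive control.

Call it 1 mg/mL and carry on. Adding 5 µL to 495 µL of binding buffer gives you 10 µg/mL with a volume that is easy to pipette accurately. Make it fresh on the day, ideally in buffer containing your usual BSA so that little is lost to the tube.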